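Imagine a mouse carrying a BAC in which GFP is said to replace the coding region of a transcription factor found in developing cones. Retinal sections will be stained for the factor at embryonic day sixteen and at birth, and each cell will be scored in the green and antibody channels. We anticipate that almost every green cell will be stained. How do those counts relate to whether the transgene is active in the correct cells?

Start with the sources of light. Let P be a cell's native protein content and R its reporter content. Assuming for simplicity that signals add linearly after background subtraction,

green = aR, and antibody = bP + cR.

Reading overlap as fidelity assumes c = 0. However, a nominal replacement can retain a short, in-frame native fragment, creating a fusion that the antibody detects. This occurs in the Lhx4::EGFP retina with one anti-LHX4 polyclonal, so it needs checking here. If c is appreciable, a cell with P = 0 gives

antibody = (c/a) × green.

A sufficiently bright cell therefore scores as double-positive without any native protein. Faithful and unfaithful reporters can both give complete overlap, whichever part of the fusion is bound.

The first task is thus to examine c. Sequence the junction with primers in the 5′ untranslated region and GFP, and compare retained residues with the immunogen. Stain transgenic and nontransgenic retina together, without anti-GFP, looking for added signal that follows the reporter. To confirm recognition, express the fusion and plain GFP separately in other cells and stain both.

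The equations also suggest an interim measurement. In nontransgenic animals R = 0, so the troublesome term vanishes. In transgenics, green depends only on R. An independent marker can connect these two readings.

1. Choose a cone marker, M, accounting for other cells it labels.
2. Stain for M and the factor in nontransgenics, and for M and GFP in age-matched transgenics.
3. With X as the factor or GFP, compute composition = N(X+ and M+)/N(X+) and coverage = N(X+ and M+)/N(M+).
4. Compare both at each age, ideally spanning a change in native expression.

Assuming the two groups of animals develop alike, a faithful reporter should give matching fractions. The converse does not hold for individual cells, because different subsets can yield equal fractions. Sequence first, and until c is known to be negligible, use the marker counts and conclude only whether the populations agree.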